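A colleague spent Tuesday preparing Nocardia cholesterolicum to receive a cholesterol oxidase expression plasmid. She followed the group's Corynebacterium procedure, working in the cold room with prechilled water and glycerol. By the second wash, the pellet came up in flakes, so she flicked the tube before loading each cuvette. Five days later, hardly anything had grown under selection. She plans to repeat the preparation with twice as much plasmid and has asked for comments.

The flakes deserve attention before the DNA dose does. Cold washes that suit a relative can aggregate this organism, and extra plasmid probably cannot reach buried cells. She should leave the culture off ice, wash three times in room-temperature water and once in room-temperature 10% glycerol, and chill only the final suspension for immediate use. Each resuspension should be inspected for flakes. Support for this change is limited, so she should check it against cold-washed cells from the same culture, matched for density and final chilling.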